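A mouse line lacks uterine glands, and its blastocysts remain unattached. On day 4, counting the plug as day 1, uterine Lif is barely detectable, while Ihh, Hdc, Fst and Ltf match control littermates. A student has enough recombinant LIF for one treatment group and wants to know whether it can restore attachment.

The usual day 4 injection replaces the natural LIF pulse, but can come too early when weak progesterone signaling slows priming. Attachment requires LIF to reach a primed uterus, so the injection day equals day 4 plus any priming lag.

A lag would leave Ihh, Hdc and Fst low and Ltf high on day 4. Here all four match controls, so the lag is zero and the standard schedule follows. Inject LIF on day 4, give other mutants vehicle, and score attachment with blue dye on day 5.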